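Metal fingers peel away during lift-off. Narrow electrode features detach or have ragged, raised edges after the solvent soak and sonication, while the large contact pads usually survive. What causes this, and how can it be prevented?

The likeliest cause is metal coating the resist sidewalls, so the fingers tear away with the unwanted film. Raised edges point to this, whereas cleanly missing fingers suggest poor adhesion.

1. Create an undercut with LOR beneath your resist, or use a negative lift-off resist. Make the LOR at least 1.3 times the metal thickness, and check the profile on a cleaved test piece.
2. Evaporate at normal incidence, since sputtering coats sidewalls.
3. Remove resist residue with about 30 seconds of gentle oxygen plasma, then deposit 5 to 10 nm of titanium and your metal without breaking vacuum.
4. Soak in Remover PG at 60 to 70 °C for an hour or more, then flush with a pipette instead of sonicating. Rinse in isopropanol before anything dries.

If you can only sputter, deepen the undercut and thin the metal.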